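A behavioural scientist would naturally expect a nursing mouse to bury marbles much as other mice do. With her pups present, she buries hardly any, even without a calming drug.

Likewise, someone used to gene delivery would expect a small vector dose to cause few vascular lesions in newborn mice. It can cause dozens, probably because so few initiating events are needed. Each imports a numerical expectation from different circumstances.

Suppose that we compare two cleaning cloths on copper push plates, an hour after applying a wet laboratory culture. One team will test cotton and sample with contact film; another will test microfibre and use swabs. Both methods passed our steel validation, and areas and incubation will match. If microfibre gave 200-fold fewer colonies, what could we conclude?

The comparison relies on an agreement established elsewhere, which makes the new setting seem deceptively familiar. Steel is our ordinary mouse, and copper our nursing mother. We would expect too much from the swabs, and credit their shortfall to microfibre.

Sampling alone could explain the result. Contact counts from copper typically exceed swab counts 100–1,000-fold, although steel shows little difference. Injured cells probably recover on gel but perish during swabbing.

1. Test both cloths by both methods, on separate, equal areas.
2. Include matched steel, with identical timing and incubation.
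3. Plate all swab liquid, treating zeros as below detection.
4. Compare cloths only within a method.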